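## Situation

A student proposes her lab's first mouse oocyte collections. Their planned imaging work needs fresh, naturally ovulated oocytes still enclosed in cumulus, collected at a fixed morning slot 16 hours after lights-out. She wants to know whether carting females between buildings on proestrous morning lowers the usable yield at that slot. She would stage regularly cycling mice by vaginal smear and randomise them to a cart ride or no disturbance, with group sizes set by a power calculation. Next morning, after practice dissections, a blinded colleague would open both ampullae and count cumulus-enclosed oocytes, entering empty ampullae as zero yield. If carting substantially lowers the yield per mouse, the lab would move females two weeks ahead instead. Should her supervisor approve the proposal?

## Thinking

Each count depends on a female being correctly staged, having her hormone surge, ovulating before the slot, and retaining cumulus-enclosed oocytes in ampullae that are then opened cleanly.

The most serious candidate for a misleading result is the empty ampulla. As a matter of known reproductive physiology, stress on proestrus can delay or suppress the luteinising hormone surge. A zero could therefore mean that ovulation was blocked, or merely postponed by hours or a day. That ambiguity would undermine a claim that carting prevents ovulation. The student, however, is asking how many usable oocytes are available at a fixed time, and oocytes arriving later are of no use for that imaging session. Zero is the correct entry, and excluding those mice would hide the very loss she wants to measure.

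The slot itself might miss the collection window even in undisturbed animals. Mice generally ovulate around the middle to later part of the dark period, so at 16 hours after lights-out the oocytes should be several hours old and ordinarily still in cumulus within the ampulla. Any cumulus loss by then would equally affect the real imaging collections, so it belongs in the result.

Smears can misclassify the stage and are mildly stressful, but both groups are smeared before randomisation. Staging errors would add some zeros to each arm without creating a false carting effect. A novice could tear an ampulla and lose its contents, but practice dissections reduce that risk and blinding keeps it from favouring either group. Natural yields vary, which is what the power calculation addresses.

The remaining question is whether the action follows from the result. Moving females two weeks ahead allows a conventional acclimatisation period spanning about three cycles, and it is a sensible, cheap remedy whether carting delays ovulation or reduces it.

The size of any effect is uncertain, but there is good reason for confidence in the design, because the recorded count is the quantity the lab actually needs. The supervisor should approve the proposal unchanged.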